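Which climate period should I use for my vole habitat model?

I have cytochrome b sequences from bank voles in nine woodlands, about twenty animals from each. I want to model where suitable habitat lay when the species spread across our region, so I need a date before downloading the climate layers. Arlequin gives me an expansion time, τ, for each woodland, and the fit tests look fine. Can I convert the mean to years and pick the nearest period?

Plot the distribution of pairwise differences first. Arlequin's spatial model allows only one nonzero peak. Given two, it can pass while τ follows the dominant one, so woodlands sharing a history get very different dates, and their mean may select a period when nothing happened.

Overlay observed and fitted curves for each woodland, then pool woodlands not separated by major barriers. If two peaks recur, simulate one and two expansions and compare both with your data. Choose layers for each supported date, provisionally, since secondary contact can produce similar peaks.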